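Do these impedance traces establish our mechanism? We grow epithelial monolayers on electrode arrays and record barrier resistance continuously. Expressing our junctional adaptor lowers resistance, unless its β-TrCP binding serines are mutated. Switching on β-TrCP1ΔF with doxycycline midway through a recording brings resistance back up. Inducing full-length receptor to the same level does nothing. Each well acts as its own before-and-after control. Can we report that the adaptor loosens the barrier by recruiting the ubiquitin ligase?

You can report that loosening requires an intact motif and is blocked by a receptor fragment that binds it. Inducing ΔF covers the very site your mutation ruins, and any other protein using that site could be excluded both times. Continuous recording cannot separate those explanations. Nor can matched expression, which doesn't guarantee matched occupancy.

What settles it is removing the endogenous receptor. Seed arrays with parental cells, cells lacking both β-TrCP paralogs, and knockout cells with receptor restored. Give each line wild-type adaptor, mutant adaptor or vector. At a fixed time, calculate resistance with adaptor divided by resistance with vector in that same line, as knockout itself may alter the barrier. Verify that a known β-TrCP substrate is stabilized.

Ligase dependence predicts that the wild-type ratio moves to the mutant's on knockout and returns on rescue. A gap that remains points to a ligase-independent job for the motif. A gap after siRNA is inconclusive, because depletion is incomplete.

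This caution comes from conflicting findings on one protein, HIV-1 Vpu, so check how your monolayers behave.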